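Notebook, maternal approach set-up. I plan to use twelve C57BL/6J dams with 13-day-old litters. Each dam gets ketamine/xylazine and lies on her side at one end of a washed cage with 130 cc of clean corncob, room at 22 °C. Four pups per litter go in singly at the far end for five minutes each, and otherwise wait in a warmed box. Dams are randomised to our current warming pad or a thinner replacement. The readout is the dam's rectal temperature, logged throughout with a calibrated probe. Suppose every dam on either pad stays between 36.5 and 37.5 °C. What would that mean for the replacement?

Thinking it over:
A flat temperature trace only tells me something if the dams would have cooled without adequate heating. Ketamine/xylazine suppresses movement and thermoregulation, and a mouse lying in a 22 °C room loses heat quickly. Four trials take at least twenty minutes, plus induction and changeovers, which is long enough for a poor pad to show itself. These dams are near peak lactation and normally produce plenty of heat, but I would not expect that to hold them within a one-degree band under this anaesthetic. They are also the very animals the pad has to serve.

I wonder next whether the pups could be doing the warming, since they arrive from a heated box and may nestle against her. At thirteen days each weighs perhaps six or seven grams, has fur, and is no warmer inside than she should be. One at a time, for part of five minutes, they cover too little of her to substitute for a pad. Both groups get the same visitors anyway.

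The corncob might insulate her, either conserving her heat or blocking the pad's. Spread over an ordinary mouse cage floor of about 500 square centimetres, though, 130 cc is under three millimetres deep, barely a layer of granules. She cannot burrow into it, and whatever resistance it adds will be present in the real sessions too. A thinner pad could store less heat and fluctuate more as it cycles, but continuous logging with a calibrated probe would catch any swing large enough to take her core out of range.

Six dams per pad cannot exclude a rare failure, yet every randomised animal staying between 36.5 and 37.5 °C throughout is a direct demonstration of the job I need done. I would be quite confident that the replacement keeps anaesthetised dams normothermic for this cage, room and session length. I will go ahead with the comparison unchanged, and if those are the traces I get, I will adopt the thinner pad.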